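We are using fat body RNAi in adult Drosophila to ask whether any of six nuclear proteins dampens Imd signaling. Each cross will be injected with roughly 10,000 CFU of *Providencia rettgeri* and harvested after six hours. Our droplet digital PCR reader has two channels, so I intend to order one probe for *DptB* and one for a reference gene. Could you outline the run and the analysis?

Give the target channel to *Attacin D* (*AttD*). Under your infection conditions, losing a real inhibitor such as Pirk or Pickle can leave both Diptericins unchanged while *AttD* climbs. Diptericins may already be at their maximum, although that is unproven. Counting droplets cannot recover a difference that is absent from the RNA, so *DptB* could make you discard a true hit.

1. Pilot the assay with a *pirk* mutant and its matched wild type. Experience varies between labs, and the evidence covers few regulators, so see for yourself that infected mutants give more *AttD*. If they do not, try a lower dose or another transcript.
2. Collect at least three independent infected and unchallenged pools per cross, including the driver crossed to a control hairpin. Verify each knockdown.
3. Dilute the cDNA until both channels retain plenty of negative droplets, and include blanks.
4. Divide the *AttD* concentration by the reference concentration in each well. Divide that ratio by the mean ratio of infected controls. Test the log ratios, correcting for six comparisons.
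5. Measure *Defensin* in the hits if you want a clue to mechanism. With *P. rettgeri*, it draws on both Toll and Imd. Losing a general brake can raise it, but the shared input can conceal loss of a repressor restricted to transcription driven by Relish alone. High *AttD* with normal *Defensin* hints at the latter.
6. Confirm hits with an independent hairpin and an RNAi-resistant rescue, since genetic background can affect a single peptide gene.

If you later switch challenges, retest the probe in *Relish* and *spätzle* mutants. You want induction to vanish in the former and persist in the latter. Even *AttD* can become dependent on both pathways, as it does with mixed heat-killed *E. coli* and *Micrococcus luteus*.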